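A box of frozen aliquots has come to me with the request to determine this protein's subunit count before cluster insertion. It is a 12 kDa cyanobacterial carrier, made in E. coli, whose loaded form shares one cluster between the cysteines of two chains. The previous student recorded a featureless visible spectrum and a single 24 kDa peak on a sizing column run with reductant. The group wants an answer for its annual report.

I am tempted to write "dimer", but the spectrum only tells me that the cluster is missing. Something colorless, perhaps zinc, could have taken its place between the chains, and reductant only rules out a disulfide. For now the entry has to read "unassigned".

My priority is to empty that site properly. Tonight one aliquot goes into 100 mM dipicolinic acid and 25 mM MOPS, pH 7.0, at room temperature. Tomorrow I will run it back to back with an untouched aliquot, keeping the load and the degassed reducing buffer the same. A move to 12 kDa would implicate metal. Since support for that explanation is slim, I will have both analyzed for elements.

I also need the ligand cysteines swapped for alanines, with a CD spectrum to show the fold survives. That construct should be monomeric whether chelated or not.

Last, I will clear out the chelator and load cluster anaerobically, looking for a colored dimer that the mutant cannot form. Incomplete conversion is fine. Only if all three line up will I write "monomer in vitro, dimerizing on cluster binding".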